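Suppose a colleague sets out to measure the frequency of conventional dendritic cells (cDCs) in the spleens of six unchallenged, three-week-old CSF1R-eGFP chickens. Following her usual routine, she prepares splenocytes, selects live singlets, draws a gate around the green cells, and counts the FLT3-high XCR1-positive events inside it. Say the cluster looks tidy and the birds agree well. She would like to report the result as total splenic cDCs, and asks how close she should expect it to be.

She should expect it to be low by about a fifth. Some splenic cDCs in this line show little or no eGFP, and her green gate removes them before she ever sees the cluster. Neither a tidy plot nor agreement between birds can reveal that. The reason for the faintness is unknown. The transgene may be silenced, or these may be the dim end of a single weakly fluorescent population, in which case her detector and gate position would affect the loss.

The essential revision is to identify cDCs before looking at eGFP. If her files contain all events, she can regate them. For a fresh run, the procedure is as follows.

1. Stain splenocytes on ice for 30 minutes with anti-FLT3 (ROS-AV184) at 0.1 µg/ml and XCL1-AF647, which detects XCR1, at 0.2 µg/ml.
2. Wash, and detect the anti-FLT3 with goat anti-mouse IgG1-PE at 1/2000.
3. Add SYTOX Blue at 1/4000 from a 1 mM stock. Dead cells must be excluded because they can bind XCL1 without having its receptor.
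4. Acquire with no eGFP threshold, and display FLT3 against XCR1 for all live singlets.
5. Gate the FLT3-high XCR1-positive cluster, confirming its edges with fluorescence-minus-one controls. Leave out weak FLT3 staining, which some macrophage-like cells show.
6. Split that cluster by eGFP, and record both fractions for every bird.

Scaling up her original numbers by a fixed factor would be no substitute, since a fifth is only a rough expectation for any one bird. Those numbers remain usable under the heading "eGFP-positive cDCs". For total splenic cDCs, she should report the two fractions added together, as a percentage of live singlets.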